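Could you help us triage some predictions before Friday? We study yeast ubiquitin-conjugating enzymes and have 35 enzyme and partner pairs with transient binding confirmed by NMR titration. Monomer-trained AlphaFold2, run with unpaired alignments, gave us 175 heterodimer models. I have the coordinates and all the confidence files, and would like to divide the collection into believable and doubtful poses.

Score the models by interface energy after constrained relaxation. Run Rosetta FastRelax with unramped backbone and side-chain coordinate constraints, then InterfaceAnalyzer with REF15. Cross-interface energies of roughly −16 Rosetta units or lower indicate probably correct poses.

This usually discriminates better than AlphaFold's confidence, probably because wrongly docked chains often barely touch. Interface pLDDT improves little on pTM and nears energy only for very accurate models, so keep good-energy poses with middling confidence. Findings differ between labs, so test the advantage and cutoff on solved complexes resembling yours.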